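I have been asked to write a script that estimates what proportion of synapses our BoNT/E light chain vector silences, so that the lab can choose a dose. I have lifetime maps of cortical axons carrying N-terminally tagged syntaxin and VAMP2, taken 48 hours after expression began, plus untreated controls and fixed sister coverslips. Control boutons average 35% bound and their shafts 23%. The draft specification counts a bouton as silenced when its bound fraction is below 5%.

Before coding, I need to know what a fully silenced bouton would read. Losing SNAP-25 stops fusion, and the post-fusion cis pool then clears. But syntaxin and VAMP2 can stay together without it, probably as binary complexes organised by the active zone.

My controls give the size of that remainder: 35 − 23 = 12%, with several points more likely for this pair. Silenced boutons should therefore sit around 15%. The 5% rule would call most of them active, and we would keep raising a dose that already worked.

I will score the adjoining shaft instead, because its signal should fall almost to the donor-only level. That classifies axons, so I will count boutons according to their parent axon. I must exclude shaft regions with docked vesicles and compare only similar, near-endogenous acceptor levels.

I will set the cutoff from our own preparations and check the resulting proportions against loss of intact SNAP-25 staining. The output will also carry a note that residual bouton FRET says nothing about readiness to release.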